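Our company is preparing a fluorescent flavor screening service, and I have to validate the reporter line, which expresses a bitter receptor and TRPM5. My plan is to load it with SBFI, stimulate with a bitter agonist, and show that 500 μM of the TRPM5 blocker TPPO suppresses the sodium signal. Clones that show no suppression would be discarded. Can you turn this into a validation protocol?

That rule risks throwing away good clones. At 500 μM, TPPO alone drives up the SBFI signal in HGT-1 cells, where it may act on other ion channels. With caffeine, the response is about twice as large, despite being mostly lost after TRPM5 knockdown when caffeine is given alone. Establish how your own line behaves before scoring it.

Lay out one plate with matched solvent, agonist, TPPO only, and TPPO plus agonist, using 500, 200 and 100 μM. Include wells with TPPO but no dye. The wells without agonist matter most, since you need a dose that ought to block TRPM5 yet changes neither resting ratio nor background.

If you find one, calculate (combination − TPPO only) ÷ (agonist − solvent). A value reliably below one supports TRPM5 dependence.

If you find none, silence TRPM5 with siRNA, confirm the knockdown, and compare agonist responses with those of mock-transfected and non-targeting controls. Silencing need not be complete to be informative.

Keep every responsive clone until it has been assessed by one of these two routes.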